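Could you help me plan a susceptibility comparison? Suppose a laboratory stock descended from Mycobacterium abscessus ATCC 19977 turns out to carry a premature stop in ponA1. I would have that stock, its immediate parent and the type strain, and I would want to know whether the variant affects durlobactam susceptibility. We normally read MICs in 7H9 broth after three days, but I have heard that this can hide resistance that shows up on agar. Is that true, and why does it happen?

Yes, it is true. In this strain, losing PonA1 takes the MIC from about 8 to over 128 mg/L on 7H10 agar at five days. In 7H9 at three days it moves by one dilution or not at all, which you could not tell from ordinary assay scatter.

Why is still a puzzle. Growing on a surface might restrict the drug's diffusion or change the cells' physiology, but the two tests also differ in medium and by two days of incubation, and either of those could be what matters. You can get your answer without settling that.

1. Prepare 48-well plates of 7H10 agar containing durlobactam in twofold steps from about 1 to at least 128 mg/L. Leave some wells free of drug.
2. Bring the variant, its parent and the type strain to an OD600 of 0.05, and spot 15 µL per well, all in the same run.
3. Incubate for five days. A temperature of 37 °C is suitable.
4. Check for growth in the drug-free wells, then record the lowest concentration with no visible growth. The type strain should be near 8 mg/L.
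5. Divide the variant's MIC by its parent's, and repeat the test. I would count a consistent ratio of four or more as acquired resistance, as a laboratory rule of thumb rather than a clinical breakpoint.

A value above 128 mg/L would fit loss of PonA1. A value of 32 to 64 mg/L would be moderate resistance, which also occurs in mutants whose ponA1 is intact. Report the medium and reading day with each number, and do not treat either assay as a forecast of treatment response.

If your usual broth test shows no shift, keep that in the record, but judge this stock by its agar MIC.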